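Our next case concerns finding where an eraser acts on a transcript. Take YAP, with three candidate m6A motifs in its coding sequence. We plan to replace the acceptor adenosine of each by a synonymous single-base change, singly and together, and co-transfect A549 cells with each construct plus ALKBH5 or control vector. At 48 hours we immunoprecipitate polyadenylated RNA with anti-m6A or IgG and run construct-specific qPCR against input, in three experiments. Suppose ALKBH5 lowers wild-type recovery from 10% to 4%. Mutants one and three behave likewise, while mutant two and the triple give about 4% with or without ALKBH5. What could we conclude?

We read recovery against input as a measure of how much methylation each transcript carries, independent of how well the construct is expressed. Construct-specific qPCR keeps endogenous YAP out of the comparison. If we remove the adenosine on which the eraser acts, we expect two things: recovery should already be low without added enzyme, and adding the enzyme should lower it no further.

Mutants one and three still fall from about 10% to 4%, so neither adenosine contributes appreciably to the signal that ALKBH5 removes. Mutant two meets both expectations. It starts at 4%, the level that wild type reaches after demethylation, and it stays there. The triple mutant behaves the same way, so removing the other two sites adds nothing detectable.

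Could the second mutation simply prevent ALKBH5 from binding the RNA? If that were the explanation, the methyl groups would still be present but out of the enzyme's reach, and we would recover about 10% with or without ALKBH5. Instead, we recover 4% even with control vector. The mutation has removed the methylation signal itself, which lost binding of an eraser cannot explain.

The remaining 4% persists when all three candidate adenosines are gone, so it comes from something else, either assay background or methylation elsewhere that does not respond to ALKBH5. Our IgG samples show how much of it is nonspecific recovery, and its origin does not alter the assignment.

We conclude that the adenosine in motif two is the main ALKBH5-sensitive m6A site in this YAP construct in A549 cells. It accounts for essentially the whole drop from 10% to 4%, while motifs one and three make no detectable contribution.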